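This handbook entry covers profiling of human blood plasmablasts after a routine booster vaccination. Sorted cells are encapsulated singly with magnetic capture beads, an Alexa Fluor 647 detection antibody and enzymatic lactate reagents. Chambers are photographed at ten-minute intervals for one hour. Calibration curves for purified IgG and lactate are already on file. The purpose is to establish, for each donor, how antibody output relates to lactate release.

The A647 probe shares its compartment with both a living cell and lactate reagents. With mouse B cells, that combination can extinguish the dye. Whether human cells behave similarly is unestablished, so check before profiling donors.

1. Run your most activated sample with and without lactate reagents, because purified standards miss damage that requires cells.
2. Measure whole-droplet A647, since bead-to-droplet ratios can mask fading. Calculate loss (%) = 100 × (initial intensity − subsequent minimum) / initial intensity.
3. Flag losses exceeding the median plus three standard deviations of occupied, kit-free droplets. Review the images, as stitching and tracking faults mimic loss.
4. Examine empty neighbors and cell-free complete mix spiked with lactate, to exclude photobleaching and the kit reaction alone.
5. Test whether about 10 mM N-acetylcysteine, as a 30-minute pretreatment and inside droplets, restores baseline flagging. Rescue supports oxidation. Keep this diagnostic, since it may disturb metabolism and lactate detection.
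6. Record each donor's flagged fraction, marking that IgG unmeasurable, because zeros would imply no secretion.
7. Compare unflagged secretor frequencies and rates with kit-free values, since exclusion may favor low-lactate cells. If fading is common, report kit-free population IgG.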